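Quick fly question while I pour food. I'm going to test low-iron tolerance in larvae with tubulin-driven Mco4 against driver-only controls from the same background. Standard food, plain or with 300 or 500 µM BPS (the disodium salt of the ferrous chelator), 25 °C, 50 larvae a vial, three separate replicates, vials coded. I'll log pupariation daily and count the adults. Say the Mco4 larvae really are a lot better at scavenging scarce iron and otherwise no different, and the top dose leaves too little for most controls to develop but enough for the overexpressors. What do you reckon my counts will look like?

The first consideration is whether the chelator runs out. Three BPS molecules bind one ferrous ion, so 300 and 500 µM can hold about 100 and 170 µM iron. Standard food contains very roughly 50 to 200 µM, depending on the recipe. The lower dose could therefore leave an appreciable supply or remove most of it, making its effect hard to predict. The top dose is stipulated to separate the genotypes, so this uncertainty mainly affects the middle condition. Larval consumption should not change that: fifty larvae accumulate roughly tens of nanomoles of iron, against several hundred or more in a vial.

Sodium from the salt is another possible stress, but the top dose adds only 1 mM, far below the hundred millimolar or so at which salt starts to trouble larvae.

Timing matters slightly more. Iron-starved larvae develop slowly, so stopping when the plain vials finish would score some delays as deaths. Daily logging handles this, provided it continues until the stragglers have emerged or died, perhaps three weeks. Maternal iron may carry controls through early growth, but it cannot cover a mass increase of a hundredfold or more.

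The counts should therefore show a clear rescue. As rough illustrations per 50 larvae, plain food should give 40 to 45 adults of either genotype, with pupariation about five days after egg laying. At 300 µM, controls might give 20 to 35 adults, one to three days late, against about 40 overexpressors with little delay. At 500 µM, expect around 0 to 10 control adults, with late, sparse pupariation and some pupae failing to emerge, against 30 to 40 overexpressors, perhaps a day or two late. The signature is matching performance on plain food and a gap that widens with BPS.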